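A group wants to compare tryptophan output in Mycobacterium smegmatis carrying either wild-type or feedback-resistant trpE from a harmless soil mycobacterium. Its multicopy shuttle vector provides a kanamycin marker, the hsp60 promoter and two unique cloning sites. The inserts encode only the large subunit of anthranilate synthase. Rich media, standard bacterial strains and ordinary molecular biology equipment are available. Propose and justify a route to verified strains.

The route must allow for a gene that is expressed constitutively and whose product no longer responds to the pathway's output. Wherever such a gene is active, it can waste a precursor or generate a damaging excess of product. Every host it passes through is therefore a chance for selection to remove or inactivate it.

E. coli would be such a host, because it transcribes from hsp60 and contains the substrate, chorismate. The group could obtain no variant at all, or a broken one that falsely suggests feedback resistance adds nothing to output.

Resistant mycobacterial trpE under this promoter can fail to clone in DH5α when its wild type succeeds, probably because it is toxic. It is unsafe to argue that rich medium or a lone subunit will spare the cells. Extending this to the present gene and host is an extrapolation, which can be checked by giving DH5α a small sample of each ligation and seeing whether only the wild type is recovered.

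The bulk of the variant ligation should bypass E. coli. Clone directionally, desalt into water, and electroporate M. smegmatis in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω. Spread all recovered cells on 25 µg/mL kanamycin and incubate for three to five days. Screen those colonies by PCR across a vector-insert junction, and confirm positives by digesting and sequencing amplicons that cover the promoter and the whole insert.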